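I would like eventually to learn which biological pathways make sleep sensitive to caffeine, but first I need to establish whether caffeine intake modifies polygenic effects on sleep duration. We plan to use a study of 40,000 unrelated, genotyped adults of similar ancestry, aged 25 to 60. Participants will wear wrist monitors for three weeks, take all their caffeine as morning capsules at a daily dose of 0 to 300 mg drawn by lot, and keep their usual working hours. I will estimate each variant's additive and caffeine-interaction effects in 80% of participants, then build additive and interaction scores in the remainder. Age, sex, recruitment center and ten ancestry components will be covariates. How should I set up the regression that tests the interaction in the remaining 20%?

My starting point is to regress each person's mean sleep duration on dose, both scores and the interaction score multiplied by dose. What could make that product misleading?

Ordinarily I would worry that people drink more coffee after sleeping badly, or that sensitive genotypes cut back. Here dose is drawn by lot and capsules supply all caffeine, so neither feedback can determine assigned intake. Overfitting is also dealt with, provided the weights and thresholds are fixed in the training set.

Could the response itself fool me? Morning dosing, tolerance, accumulating sleep pressure and fixed working hours may all shrink caffeine's effect. Those would mainly cost power, and they are part of the three-week effect being estimated. Withdrawal might lengthen sleep at low doses, and the response might flatten at high ones. But because dose is independent of genotype, a curved average response should not by itself create a score-by-dose interaction.

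Caffeine might also widen the spread of sleep durations, which randomization does not prevent and which could distort ordinary standard errors. It might stretch or compress existing genetic differences too, so I want an additive-score-by-dose term to distinguish that from what the interaction score adds. Confounding of the response by ancestry seems unlikely to matter much in this similar-ancestry sample.

I would therefore use the standard linear model in the 0.20 × 40,000 = 8,000 held-out participants, with one row per person. Center assigned dose identically in both sets and standardize the scores. Regress mean sleep duration on dose, the additive score, the interaction score, each score multiplied by dose, age, sex, center and the ten ancestry components. Make the interaction-score-by-dose coefficient the prespecified primary test, with the additive-score product secondary. My one precaution is to use heteroskedasticity-robust standard errors.

I expect a positive primary coefficient if the trained interactions replicate. I am confident in the test's validity but much less sure of its power, because variant-level interaction weights will be noisy, so a null result would not exclude genetic differences in caffeine sensitivity.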